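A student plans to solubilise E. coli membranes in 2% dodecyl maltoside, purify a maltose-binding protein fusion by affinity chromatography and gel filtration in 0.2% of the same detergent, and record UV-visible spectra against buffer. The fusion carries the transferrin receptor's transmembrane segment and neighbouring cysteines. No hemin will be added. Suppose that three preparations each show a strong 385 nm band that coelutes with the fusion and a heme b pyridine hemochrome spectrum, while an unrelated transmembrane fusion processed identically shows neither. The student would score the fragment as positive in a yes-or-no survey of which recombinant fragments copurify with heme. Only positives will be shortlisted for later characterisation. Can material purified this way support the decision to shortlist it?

Let's start with what those spectra tell us. A band at 385 nm alone could come from several things, but the pyridine hemochrome identifies heme b, and with no hemin added it must have come from the cells. Neither measurement says what was holding it, since the hemochrome assay replaces the original ligands. And 385 nm fits ferric heme on a cysteine thiolate, but it also fits loose hemin.

So could the detergent be doing the carrying? Heme is greasy, and dodecyl maltoside could extract it from the membranes. At 0.2% we're about twenty times above the critical micelle concentration, and micelles are large enough to run near a protein on gel filtration. A buffer blank wouldn't subtract any heme inside them, so coelution alone wouldn't convince me. But the unrelated transmembrane fusion went through the same extraction and columns, with its own belt of detergent, and shows neither signal. If micelles, maltose-binding protein or just any membrane helix were enough, it should have brought heme along too.

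What about a contaminating cytochrome? General carryover should also appear in the control, and the usual E. coli membrane cytochromes have Soret bands nearer 410 to 415 nm. They would be a poor explanation for a strong 385 nm band tracking this fusion in three preparations.

Then there are the cysteines, which might pick up heme after lysis, or bind it in a way the intact receptor never does. I can't exclude that, but it would still be copurification that depends on this fragment, which is what the survey scores. Affinity, ligand identity and physiological relevance belong to the later characterisation. In the other direction, detergent could strip a weak binder, or the cells could supply too little heme, but those would produce missed positives and can't undo this one.

Given those results, then, the material supports the decision. I'd have the student score the fragment as copurifying with heme and shortlist it.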